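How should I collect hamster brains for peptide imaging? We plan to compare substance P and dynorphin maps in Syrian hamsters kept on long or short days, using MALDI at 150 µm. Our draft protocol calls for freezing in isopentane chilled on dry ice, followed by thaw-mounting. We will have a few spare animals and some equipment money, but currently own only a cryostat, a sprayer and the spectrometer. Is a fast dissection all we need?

A peptide image records what can be extracted and ionized after dissection, freezing and thawing onto a slide, and speed alone may not protect it. In rat brain put into −20 °C isopentane just a minute after decapitation, many intact dynorphins and tachykinins are two to six times weaker than in brain heated to 95 °C first. Their fragments are about two to ten times stronger. The leading explanation is cleavage by peptidases, which cold only pauses and heat largely destroys, with changes in extraction or ionization perhaps contributing.

I would expect something similar in hamsters, and if you owned a conductive heat stabilizer I would tell you to use it. As you have a different species, a colder bath and a purchase to justify, borrow one and use your spare animals as follows.

1. Split each fresh brain along the midline.
2. At the same delay after decapitation, freeze one half your usual way and heat the other to 95 °C. An evacuated holder and a minimal-compression program are suitable. Then freeze the heated half and store both at −80 °C.
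3. Mount matching 12 µm sections from both halves on one slide.
4. Prepare them together. You can wash for 35 seconds in 45 mL of chloroform, spray on an isotope-labeled peptide standard, and apply 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid.
5. Image at 150 µm, normalize to the standard and compare parents with their fragments, such as dynorphin A(1–8) with A(2–8).
6. Inspect the heated sections for flattening, drying and small holes.

If your colder freezing does just as well, or heating spoils anatomy you need, keep your protocol and report fragment-to-parent ratios. If parents rise, fragments fall and the anatomy stays readable, buy the stabilizer and heat every brain in both day-length groups.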